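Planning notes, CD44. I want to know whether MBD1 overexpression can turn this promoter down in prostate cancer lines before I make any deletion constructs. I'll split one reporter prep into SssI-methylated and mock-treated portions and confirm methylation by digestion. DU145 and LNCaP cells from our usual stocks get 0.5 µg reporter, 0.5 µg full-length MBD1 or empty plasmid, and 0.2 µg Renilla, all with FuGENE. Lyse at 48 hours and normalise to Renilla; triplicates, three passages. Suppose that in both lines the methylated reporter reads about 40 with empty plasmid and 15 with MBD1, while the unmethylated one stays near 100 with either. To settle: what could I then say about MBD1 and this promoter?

Methylation alone takes the reporter from 100 to 40, and added MBD1 takes it to 15, a further drop of about 60%. Could the cells' own MBD1 account for that? It may contribute to the first drop, along with other methyl-CpG-binding proteins. But the empty-plasmid and MBD1 wells contain the same cells and the same methylated DNA, so that background is already included in the 40. If anything, it leaves less room for added protein to act. I don't need a knockdown to interpret this comparison.

The unmethylated reporter staying near 100 argues against general suppression of transcription or a shift in Renilla, since either would move that reading too. Total DNA is matched, and both reporter portions come from one prep.

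If the three passages agree, I can go ahead with the deletion constructs and say that MBD1 overexpression represses the CD44 promoter reporter in a methylation-dependent way in both DU145 and LNCaP, by roughly 2.7-fold beyond methylation alone.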